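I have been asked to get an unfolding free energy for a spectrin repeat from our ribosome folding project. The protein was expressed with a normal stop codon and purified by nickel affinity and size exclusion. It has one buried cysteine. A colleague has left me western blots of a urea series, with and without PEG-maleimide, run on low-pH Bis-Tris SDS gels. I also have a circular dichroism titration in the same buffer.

The first thing anyone would try is to find the two bands in a reference lane, draw level rows of boxes across the blot, and fit the labelled fraction. Is there any reason not to?

I remember that on these gels peptidyl-tRNA can migrate faster after incubation in intermediate urea, in spite of the SDS. That shift depends on the attached tRNA. My protein terminated normally and was purified on its own, so it carries none. An RNase A control would have nothing to remove, and I can go ahead in the ordinary way.

1. I will confirm that the samples equilibrated for at least two hours at 10 °C, received 2 mM PEG-maleimide for ten minutes, and were quenched with excess DTT.
2. I will identify the unmodified protein from the reagent-free blot and take the slower band that appears with reagent as the PEG adduct. An unexpected lower band would make me suspect degradation.
3. Using an exposure within the linear range, I will box both rows, subtract background, and calculate f = labelled/(labelled + unlabelled).
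4. I will fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b is the amplitude, C is the midpoint, m is the denaturant dependence, R is the gas constant and T is 283 K.
5. I will use the whole concentration range. The cutoff near 3 M guards against ribosome dissociation, and these tubes contain no ribosomes. If both plateaus are covered, I can let m vary.
6. I will report mC as the unfolding free energy and compare it with the circular dichroism value, checking that the temperatures match.

Agreement would support using this cysteine as a reporter of unfolding, and the fitted m will be useful when we turn to the stalled complexes.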